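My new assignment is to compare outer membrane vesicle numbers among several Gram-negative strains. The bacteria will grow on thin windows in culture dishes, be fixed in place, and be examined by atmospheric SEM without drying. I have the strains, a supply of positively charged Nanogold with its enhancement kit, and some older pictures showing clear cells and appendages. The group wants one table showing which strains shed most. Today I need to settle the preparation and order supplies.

Visibility in these pictures depends on how much heavy metal an object carries. A surface coat of gold is enough for a cell but apparently too little for a vesicle, so the kit alone could flatten the differences my table should show. I must get metal into the lipid after enhancing the gold.

That means two days with hood access. I will first wash with cacodylate (0.15 M, with 2 mM calcium chloride, pH 7.4). Osmium tetroxide (2%, with 1.5% potassium ferricyanide in that buffer, 20 minutes) binds the membranes. Filtered thiocarbohydrazide (1%, 20 minutes) then anchors a second dose of osmium tetroxide (2% aqueous, 30 minutes). Uranyl acetate (2%, overnight, 4 °C) and lead citrate (0.4%, 2 minutes) deepen the contrast. I will wash with water after each and view in glucose (10 mg/mL).

Whether any step is dispensable is unsettled, so I will keep them all. A known overproducer will test detection, and stained medium will reveal precipitates. My table will cover only vesicles within roughly 2–3 µm of the window.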